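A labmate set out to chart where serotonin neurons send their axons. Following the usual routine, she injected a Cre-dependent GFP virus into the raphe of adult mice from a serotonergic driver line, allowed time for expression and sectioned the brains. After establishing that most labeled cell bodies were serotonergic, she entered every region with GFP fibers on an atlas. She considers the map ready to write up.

The map still needs evidence that the axons themselves are serotonergic. Both lox-stop-lox and FLEX vectors can express without Cre, and checking somata cannot identify a distant fiber. Allow for roughly one in a hundred to one in ten labeled ascending axons being non-serotonergic. That estimate is poorly established for FLEX, so she should measure her own preparation.

1. Stain sections from the injection site and every proposed target for GFP, serotonin transporter (SERT) and serotonin, using distinct fluorophores.
2. Collect confocal stacks in each field with a 63×/1.4 objective and a pinhole of one Airy unit.
3. Accept a fiber only when SERT or serotonin runs along it through consecutive planes. A single point of overlap may be a crossing axon.
4. For each region and mouse, calculate specificity as colabeled GFP length divided by total GFP length.

Only confirmed fields belong on the atlas, and sparse or surprising ones deserve particular care. Real serotonin axons can stain faintly, so she should report GFP-only fibers as unconfirmed and check staining in neighboring serotonin axons at the same depth. She should also examine those targets in injected Cre-negative mice.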